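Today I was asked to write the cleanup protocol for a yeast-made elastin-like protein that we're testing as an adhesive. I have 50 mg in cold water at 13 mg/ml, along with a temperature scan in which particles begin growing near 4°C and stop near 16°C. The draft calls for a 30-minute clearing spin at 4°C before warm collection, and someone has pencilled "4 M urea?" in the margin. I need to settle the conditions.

Aggregation is only beginning at 4°C, so most of my protein should stay in the supernatant, with more lost the longer I spin. I'll try 2 minutes before touching urea, since 4 M could put the transition beyond practical warming. I'd expect to keep around 40 mg, versus about two thirds of the batch after 30 minutes. Those guesses rest on one other construct, so I'll spin timed aliquots, calculate pellet product over total from gel bands corrected for volume and dilution, and use the shortest run that clears contaminants.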